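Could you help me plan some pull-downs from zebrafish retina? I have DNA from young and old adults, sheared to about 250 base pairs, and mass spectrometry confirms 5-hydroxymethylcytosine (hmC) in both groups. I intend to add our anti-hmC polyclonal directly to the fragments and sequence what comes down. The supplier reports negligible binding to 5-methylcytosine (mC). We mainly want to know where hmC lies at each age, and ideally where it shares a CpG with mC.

Your two aims need separate captures, so split each sample. In intact duplexes, an anti-hmC antibody may recognize hmC/mC and hmC/hmC pairs while nearly missing hmC/C, even with abundant antibody. A region that loses opposite-strand methylation with age could then appear to lose hmC. The supplier's test cannot exclude this, since mC may promote hmC recognition without attracting antibody alone.

1. Find out how your lot behaves, as support for this effect extends only to one polyclonal and short synthetic DNA. Order one single-CpG duplex in five forms: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Use surplus unlabelled strand when annealing so that no labelled strand remains free. Keep some single-stranded hmC probe as a positive control.

2. Combine roughly 0.75 nM probe with antibody at 1:100 and 1:200 and a few micromolar nonspecific competitor duplex. After a night at 4°C, separate the mixtures on a cold native gel.

3. Extend the dilution series and plot fraction bound, which is shifted/(shifted + free). The deciding curves are hmC/mC and hmC/C, because their hmC content is equal. If they separate while mC/mC remains flat, the partner strand matters.

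4. For the overall map, fully denature the retinal DNA before immunoprecipitation and process an IgG control alongside. This is the most important change to your protocol. Separating the strands removes the partner effect, although it also erases which bases were paired.

5. For shared CpGs, keep the other portion double-stranded and capture it with the engineered MECP2 methyl-CpG-binding domain K109T/V122A/S134N. An antibody that also binds hmC/hmC cannot do this job. The domain favours hmC/mC roughly fiftyfold over hmC/hmC and more than a hundredfold over hmC/C, but only about tenfold over the plentiful mC/mC.

6. Repeat that capture after T4 β-glucosyltransferase treatment, which prevents binding to hmC/mC. Base your age comparison on peaks that disappear, and flag those that remain as possible background.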